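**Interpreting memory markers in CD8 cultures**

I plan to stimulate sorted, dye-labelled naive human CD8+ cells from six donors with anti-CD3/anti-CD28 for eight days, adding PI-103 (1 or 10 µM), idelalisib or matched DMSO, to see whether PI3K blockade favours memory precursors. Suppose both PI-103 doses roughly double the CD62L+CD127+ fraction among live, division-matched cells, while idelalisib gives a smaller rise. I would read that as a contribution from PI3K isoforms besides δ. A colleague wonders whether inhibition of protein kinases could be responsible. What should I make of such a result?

Your reading requires that the relevant difference between the drugs is their coverage of PI3K isoforms. PI-103 does inhibit class I PI3Ks broadly, but it also directly inhibits the protein kinases mTOR and DNA-PK. Its biochemical potency against the mTOR complexes is roughly in the tens of nanomolar, and substantial inhibition in cells is expected at 1 µM as well as at 10 µM. The lower dose is therefore not a PI3K-selective condition, and agreement between the doses could simply mean that both have saturated the response.

This matters because reducing mTOR activity restrains effector differentiation and favours CD62L and CD127 expression, which is exactly the change you would be scoring. Idelalisib reduces only the PI3Kδ input to mTOR, leaving nutrient and other signals to sustain it. PI-103 could therefore outperform idelalisib even if δ were the only isoform involved. Gating on live, division-matched cells helps exclude simple division arrest, but cannot separate these mechanisms.

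To distinguish them, titrate idelalisib to confirm that δ is fully inhibited within its selective range, then add selective α, β or γ inhibitors, singly and together. Run rapamycin and a selective mTOR kinase inhibitor alongside, and measure phospho-AKT, phospho-S6 and phospho-4E-BP1. A further rise on blocking another isoform, ideally confirmed by knockout, would support your idea. If combined isoform blockade adds nothing while mTOR inhibition matches PI-103, direct action on mTOR is the better explanation.

Your colleague's concern is justified. The result would show that PI-103 favours a CD62L+CD127+ phenotype, and the idelalisib response would suggest a role for δ, but the gap between them would not establish a contribution from other isoforms. Direct mTOR inhibition could account for all of it.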